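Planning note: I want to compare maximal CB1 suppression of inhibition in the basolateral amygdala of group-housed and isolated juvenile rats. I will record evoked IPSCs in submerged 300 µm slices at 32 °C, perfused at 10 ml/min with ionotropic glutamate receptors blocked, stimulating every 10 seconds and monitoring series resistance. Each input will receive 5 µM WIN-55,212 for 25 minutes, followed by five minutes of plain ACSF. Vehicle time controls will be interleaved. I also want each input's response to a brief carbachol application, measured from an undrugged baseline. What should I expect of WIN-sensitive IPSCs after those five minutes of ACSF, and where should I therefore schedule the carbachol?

I first need to know whether five minutes of ACSF removes the drug. At 10 ml/min I will pass 50 ml through the chamber, which should exchange the bath many times over. But WIN-55,212 is a very lipophilic, high-affinity agonist, and 25 minutes at 5 µM will load the membranes throughout a 300 µm slice. That reservoir empties slowly however fast I perfuse, and suppression commonly persists through tens of minutes of washing. I therefore expect WIN-sensitive IPSCs to remain at or near their suppressed plateau.

That matters because carbachol acts partly through the same pathway. Postsynaptic muscarinic receptors drive endocannabinoid release onto presynaptic CB1 receptors, so residual WIN would occlude that component. Renormalising to the depressed amplitude would not help, since the remaining current would be enriched for CB1-insensitive terminals. A CB1 antagonist might restore the amplitude, but would block part of the carbachol response. Neither gives me an undrugged baseline.

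Could putting carbachol first spoil the WIN measurement instead? It is charged and water-soluble, so it should clear readily at this flow rate. Muscarinic activation can leave lasting depression, although a brief application makes that less likely, and I can see recovery directly in each recording. The longer experiment also allows more rundown and access drift, but my interleaved time controls and series resistance monitoring cover those. Separate slices would avoid any interaction, at the cost of losing the two measurements from each input that I want.

Carbachol after WIN would very likely give an occluded response and could distort the housing comparison, so I will apply it first, after a stable baseline in a slice that has never seen WIN. I will start WIN only once the IPSC has returned to that baseline, and give the vehicle controls the same carbachol exposure.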